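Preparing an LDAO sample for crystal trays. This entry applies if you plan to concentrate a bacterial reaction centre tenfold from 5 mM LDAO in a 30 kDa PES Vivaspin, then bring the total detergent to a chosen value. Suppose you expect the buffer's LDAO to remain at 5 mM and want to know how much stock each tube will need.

Likely problem: You will add too much. Although LDAO micelles are smaller than the cutoff, expect protein-free 5 mM LDAO to reach about 15 to 20 mM in this spin. Experience with weaker buffers misleads, because 0.5 mM LDAO passes the same device freely. Moving to 50 kDa PES is no guarantee either, since it partly retains 10 mM LDAO.

Check: Spin your 5 mM buffer tenfold at the working temperature. Measure feed and retentate by proton NMR against 1 mM DSS, comparing integrals per proton and allowing for dilution.

Estimate: The retention factor is cf = (final − initial) / (9 × initial). Start by taking free LDAO in matching runs as initial × (1 + 9cf). Multiply by the retentate volume and add bound detergent, usually below 2 g per gram of protein, in consistent units. Verify once with the real sample, whose protein or lipid may shift retention.

Action: Add a stock volume of (target concentration × current volume − amount present) / (stock concentration − target concentration). If the measured LDAO already meets or exceeds the target, add none.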